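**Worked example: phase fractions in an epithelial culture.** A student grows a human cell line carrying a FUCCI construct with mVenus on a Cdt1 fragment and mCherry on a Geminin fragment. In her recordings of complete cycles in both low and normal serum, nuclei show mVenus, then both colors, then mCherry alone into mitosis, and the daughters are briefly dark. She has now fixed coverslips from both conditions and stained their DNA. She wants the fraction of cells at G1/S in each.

The usual approach counts every double-positive nucleus as G1/S, which overcounts if the Cdt1 probe returns before division. That happens with axolotl FUCCI, where cells show both colors again from G2/M through mitosis. Separating those groups takes an EdU pulse that ends at fixation and exceeds G2 plus M, without letting labeled daughters reach G1/S. Unlabeled double-positives are then G1/S and labeled ones G2/M. Results vary among labs, so check the color order in your own system by tracking live cells through a full cycle.

This student's recordings already provide that check. In both media, her cells enter mitosis with mCherry alone, and mVenus appears only after division. There is one double-positive window, so conventional scoring is correct and she needs no EdU. She proceeds as follows.

1. She outlines nuclei using the DNA stain, so that cells without reporter signal are included.
2. She sets a threshold for each color using cells without the reporter, and applies the same imaging settings and thresholds to both conditions.
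3. She identifies mitoses by condensed chromatin and tallies them separately.
4. She scores the remaining nuclei as G0/G1 if they have only mVenus, G1/S if they have both colors, and S/G2 if they have only mCherry.
5. She leaves dark nuclei unassigned. Some are expected just after division, but a large number would prompt a search for silencing or signal loss.
6. She divides the double-positive count by the total nuclear count for each coverslip, then compares conditions across independent cultures.

She can report the result directly as the G1/S fraction. It describes how many cells occupied that window at fixation, and by itself establishes neither how fast they proliferate nor whether they are synchronized. Those questions would require a time course.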